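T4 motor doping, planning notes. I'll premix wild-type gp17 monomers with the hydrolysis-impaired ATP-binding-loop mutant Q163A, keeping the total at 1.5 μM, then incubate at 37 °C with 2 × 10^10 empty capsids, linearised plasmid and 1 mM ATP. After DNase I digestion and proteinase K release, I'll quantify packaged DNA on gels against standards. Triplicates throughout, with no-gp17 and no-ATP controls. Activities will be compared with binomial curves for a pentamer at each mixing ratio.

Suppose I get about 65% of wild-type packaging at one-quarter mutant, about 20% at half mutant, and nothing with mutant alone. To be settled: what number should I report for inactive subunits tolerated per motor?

If I picture a capsid recruiting five subunits at random, tolerating no mutants predicts 24% and 3% activity at my two ratios. Tolerating one predicts 63% and 19%, and tolerating two predicts 90% and 50%.

Could the mutant be left in solution? A strictly intolerant motor would give about 59% and 24% if the mutant assembled threefold less readily, so the fit alone cannot exclude that. But each capsid meets premixed monomers, and the substitution targets the ATP-binding loop, with no evident reason to weaken docking that much. A defect of just the size needed to mimic one tolerated subunit seems the less likely explanation. Comparing capsid binding by the two proteins would check it.

Once assembled, a doped motor might pause or slip, leaving DNA exposed when DNase arrives. My gel could therefore miss feeble motors carrying two mutants, but they evidently contribute little, since the one-mutant curve already accounts for the yield.

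I would report one inactive subunit tolerated per pentamer, as measured by bulk DNase-protected packaging and assuming random incorporation. That does not imply that such motors run at wild-type speed.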